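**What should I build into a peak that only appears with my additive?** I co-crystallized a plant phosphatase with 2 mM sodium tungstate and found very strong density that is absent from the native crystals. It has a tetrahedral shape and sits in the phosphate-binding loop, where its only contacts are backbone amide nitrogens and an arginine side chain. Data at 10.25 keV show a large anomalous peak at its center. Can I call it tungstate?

**Best answer:** Yes, build tungstate. The time to doubt an assignment like this is when a weakly binding cation, such as Mn²⁺, seems to fill a site made of histidines and carboxylates. Trace zinc generally binds those ligands more tightly and can occupy much of the site without anyone adding it. In that case you would need data across zinc's edge as well as the added metal's.

Your contacts are backbone amides and an arginine, which make a pocket for an anion. They offer a zinc cation nothing to coordinate, whereas tungstate is a familiar phosphate mimic. The tetrahedral density, the dependence on the additive and the strong signal just above the tungsten L-III edge all support the straightforward reading.

Place tungsten on the anomalous peak and refine with the standard tungstate restraints, giving the whole ion one occupancy. Use scattering factors appropriate to your collection energy, check the hydrogen bonds to its oxygens, and look over the residual density. Then report the anomalous map as your supporting evidence and carry on with deposition.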